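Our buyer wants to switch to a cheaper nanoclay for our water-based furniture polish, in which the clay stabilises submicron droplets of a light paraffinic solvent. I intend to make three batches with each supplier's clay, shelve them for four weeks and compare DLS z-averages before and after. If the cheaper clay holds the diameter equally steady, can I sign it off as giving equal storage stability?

A z-average can hold steady for weeks while droplets coarsen. That happens in a copolymer-stabilised dodecane emulsion, and might in your polish. The averaging may mask a change in the distribution's shape, or the biggest droplets may escape measurement.

Size all six batches by analytical centrifugation as well as DLS, both initially and at four weeks. Superimpose the volume-weighted curves and compare their means, standard deviations and coarse fractions, noting any climb in DLS polydispersity. Approve the cheaper clay only if its curves shift and broaden no more than the current clay's, allowing for batch scatter.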